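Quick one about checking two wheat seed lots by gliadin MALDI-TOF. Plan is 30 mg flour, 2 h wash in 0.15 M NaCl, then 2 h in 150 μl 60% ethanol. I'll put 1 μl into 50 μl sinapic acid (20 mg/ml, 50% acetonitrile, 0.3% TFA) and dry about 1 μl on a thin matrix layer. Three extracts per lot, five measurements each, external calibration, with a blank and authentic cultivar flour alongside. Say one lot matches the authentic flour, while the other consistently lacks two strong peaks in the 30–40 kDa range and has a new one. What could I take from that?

Let's imagine we called the second lot different and were wrong, despite a clean blank and a good reference spectrum. What could those controls have missed?

We could blame extraction or ionisation, since leftover salt can suppress peaks. But we dilute about fiftyfold into matrix and treat all flours alike. Removing two strong peaks and adding another across three extracts, while sparing their neighbours, is too selective for that. Calibration drift would move the neighbours too.

Further back, the grain itself could have changed, which repeated extracts would faithfully reproduce. Growing conditions mostly alter gliadin proportions, however, and sprouting severe enough to erase strong peaks should degrade the profile more broadly. With the remaining peaks intact, both are unlikely.

So we can take the result at face value. The 30–40 kDa region mainly contains alpha/beta and gamma gliadins, whose patterns are largely inherited. The first lot is consistent with the authentic cultivar, although close relatives or minor admixture could escape detection. The second has a different gliadin composition and is most likely another cultivar or a distinct biotype. Simply mixing in some foreign seed would not erase strong peaks. Naming it would take further reference flours or DNA markers.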